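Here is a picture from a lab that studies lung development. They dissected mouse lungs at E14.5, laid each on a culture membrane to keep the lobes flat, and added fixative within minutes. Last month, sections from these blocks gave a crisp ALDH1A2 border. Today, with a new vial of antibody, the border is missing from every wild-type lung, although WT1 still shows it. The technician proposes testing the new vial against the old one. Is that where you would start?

The words to catch are "within minutes." These lungs touched a membrane, but they never grew on it. It was only a support during fixation, so this is fresh embryonic tissue.

Why do I check that? Had they been taken at E12.5 and grown at an air-liquid interface for a week, I would not count on an ALDH1A2 border, or a WT1 border, even in perfectly good controls. You could waste a long time changing antibodies in pursuit of a pattern that the tissue no longer shows.

Fresh E14.5 lung, though, is just what we use as a positive control for these markers. These very blocks have stained properly before, and WT1 tells us that the surface layer survived sectioning. So the technician is right to suspect the staining. Take adjacent sections and run the old and new vials together, with the same retrieval, secondary antibody and exposure. If only the old vial works, titrate or replace the new one. If neither works, check the shared reagents and how the sections were stored.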